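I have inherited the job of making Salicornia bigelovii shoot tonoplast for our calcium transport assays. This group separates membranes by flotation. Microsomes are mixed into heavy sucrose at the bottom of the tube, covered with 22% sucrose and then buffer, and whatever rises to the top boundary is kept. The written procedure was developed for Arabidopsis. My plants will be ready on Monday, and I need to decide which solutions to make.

A vesicle can rise only through liquid denser than itself. Tonoplast from these shoots is thought to be around 1.11–1.13 g/mL, matching 26–31% (w/w) sucrose, while our overlay is about 1.09. Most of it would stay beneath that layer however long I spun. Those figures were inferred from fraction positions, so I need a measurement under my own conditions.

I will start by reading sap osmolality and bringing the homogenization buffer up to it with sucrose. My EDTA and magnesium must stay fixed, or ribosome binding will move the endoplasmic reticulum around.

Next I will put the microsomes, adjusted to just over 45% sucrose, beneath a continuous 20–45% gradient and give them about 14 hours at 100,000 × g and 4°C. Bottom loading could alter the banding, so I will run a top-loaded tube alongside.

Each tube will give twelve equal fractions. I can convert refractometer readings with density ≈ 0.998 + 0.0038w + 0.000017w², in g/mL at 20°C, where w is weight percent sucrose. I will follow tonoplast with anti-V-ATPase, plasma membrane with anti-P-type H⁺-ATPase and thylakoids with anti-PsbA, adding mitochondrial and endoplasmic reticulum markers. I want each fraction's portion of all the V-ATPase as well as its enrichment, so that a clean trace at the top cannot fool me.

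My routine overlays will then be one just denser than the peak, which tonoplast can climb through, and one just lighter, which stops it. I will harvest between them. If time runs out, I can top-load 22–24% over 32–34% for two to three hours at the same force. That is an untested guess, so I would assay the middle interface, upper band and pellet.

I will skip carbonate and urea to preserve sealed vesicles and working pumps. Blots cannot establish pumping, so I still need to see bafilomycin-sensitive quenching, with fluorescence restored by ammonium.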